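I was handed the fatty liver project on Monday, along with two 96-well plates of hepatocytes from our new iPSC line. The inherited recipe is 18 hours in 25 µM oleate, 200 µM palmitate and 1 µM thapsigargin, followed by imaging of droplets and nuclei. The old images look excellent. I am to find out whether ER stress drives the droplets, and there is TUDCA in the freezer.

First I must turn that single palmitate dose into a series of 0, 50, 100 and 200 µM. At the top dose TUDCA may appear inert despite working lower down, so 0 and 50 will be my primary comparisons. I'll keep the oleate, since thapsigargin makes little lipid by itself.

Each dose needs fatty acids alone (F), added thapsigargin (S), thapsigargin after 500 µM TUDCA (R), and fatty acids with TUDCA. Carrier and the two drug-only controls bring me to 57 wells in triplicate, which fits one plate.

Why spend wells on F? Fat feeding alone could supply over half of my brightest signal. From lipid per cell, (S − F)/S tells me thapsigargin's share, and (S − R)/(S − F) tells me how much of it was rescued. I won't trust that second ratio if S barely exceeds F.

The spare plate can show whether TUDCA lowers CHOP and spliced XBP1 at 4 hours. These dose boundaries rest on one donor line, so I'll locate ours, check nuclear counts and repeat independently.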